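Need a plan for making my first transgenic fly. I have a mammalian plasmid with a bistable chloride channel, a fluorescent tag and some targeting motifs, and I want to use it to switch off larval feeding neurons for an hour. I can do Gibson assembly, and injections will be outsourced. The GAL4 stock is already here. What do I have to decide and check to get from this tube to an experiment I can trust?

I'd Gibson the whole fusion into a UAS/attB vector and order phiC31 integration at attP2. Allow about three months. For Aion with trafficking and ER export signals, start with 5xUAS (pUAST-attB), since 20xUAS (pJFRC7) can impair behavior before illumination. Other channels may tolerate 20xUAS, so build both if unsure.

First confirm the variant's on and off wavelengths and open lifetime, since an hour may need refresher pulses. Keep the tag and membrane trafficking motifs, though mammalian soma targeting may not transfer. Add a fly Kozak sequence, consider codon optimization, and sequence the entire plasmid. Balance and PCR-verify transformants.

Cross to your GAL4, rear in darkness on 0.5 mM all-trans-retinal, and check expression. Measure dyed yeast intake against no-retinal, unlit and both parental controls, then test recovery. If unlit larvae feed abnormally, exclude stray light, apply closing light and retest before lowering expression.

Chloride channels can excite some neurons, so verify inhibition through the hour, ideally electrophysiologically. Motor neuron expression gives a quick paralysis test. Order UAS-GtACR1 now as your benchmark and fallback.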